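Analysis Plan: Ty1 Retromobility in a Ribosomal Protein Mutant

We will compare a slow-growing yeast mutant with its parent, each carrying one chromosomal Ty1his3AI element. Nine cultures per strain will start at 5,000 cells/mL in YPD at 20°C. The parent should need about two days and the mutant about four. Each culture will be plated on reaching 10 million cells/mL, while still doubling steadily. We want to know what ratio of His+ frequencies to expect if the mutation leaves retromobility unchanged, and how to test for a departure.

His+ frequencies are comparable when cultures share a growth phase and have completed similar numbers of doublings. They can mislead when those histories differ. In BY4741/BY4742, early stationary cultures can yield apparent rates roughly six times lower than mid-exponential cultures, and density-fractionated stationary cells can lose part of their His+ fraction during overnight regrowth at 30°C.

A four-day incubation would ordinarily raise that concern. Here, however, the mutant is still growing exponentially when plated. Both strains will have completed log2(10,000,000/5,000), or about 11, doublings, and neither undergoes saturation or outgrowth. The ordinary comparison therefore applies, and we expect a ratio near one if the mutation has no effect.

1. For each culture, we will calculate His+ cells per mL from the selective plates and viable cells per mL from the YPD plates, allowing for dilution and plated volume.
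2. We will divide the first concentration by the second. Each independent culture will count as one observation, and cultures with no His+ colonies will stay in the analysis.
3. We will plot all frequencies and summarize each strain by its median, because an early event can give one culture an unusually large count.
4. We will divide the mutant median by the parent median and obtain a 95% confidence interval by resampling cultures within each strain. If zero counts make that ratio unstable, we will repeat the assay with larger volumes.
5. We will report harvest phase, elapsed time and doublings, and describe the outcome as apparent retromobility, since even mid-exponential counts are not known to give the true insertion rate.

No adjustment will be made for the mutant's two extra days. If the interval includes one, we will report that no difference was detected and give the range of effects still compatible with the data. If it excludes one, we will conclude that the mutation changes apparent retromobility during exponential growth.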